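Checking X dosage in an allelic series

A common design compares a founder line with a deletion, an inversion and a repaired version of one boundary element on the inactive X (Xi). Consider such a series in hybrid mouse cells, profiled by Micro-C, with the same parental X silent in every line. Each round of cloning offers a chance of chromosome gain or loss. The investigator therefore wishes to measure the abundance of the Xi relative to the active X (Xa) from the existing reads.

Read counts in a contact library reflect both how much DNA is present and how readily its contacts are recovered. Intrachromosomal pairs can overrepresent the Xi, by an amount that may change with each structural edit. The founder is therefore an unreliable correction, and autosomes cannot correct an effect specific to the X. Dosage should be estimated from interchromosomal pairs alone.

After deduplication, retain interchromosomal pairs with mapping quality of at least 30 at each end, excluding those between X homologs. Assign every end using only the variants it covers. With I and A denoting counts from the parents that supplied the Xi and Xa, calculate

Xi/Xa = [I(X)/A(X)] / [ΣI(c)/ΣA(c)],

where c runs over autosomes without clear allelic imbalance. A departure from 1 is persuasive only beyond the spread of equally normalized autosomes.

Support comes from a narrow set of DNase Hi-C data, so Micro-C users should compare the estimate with the all-pairs value and with genomic DNA. Compaction or nuclear position could also affect interchromosomal counts, and sensitivity to rare aneuploid cells is untested.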